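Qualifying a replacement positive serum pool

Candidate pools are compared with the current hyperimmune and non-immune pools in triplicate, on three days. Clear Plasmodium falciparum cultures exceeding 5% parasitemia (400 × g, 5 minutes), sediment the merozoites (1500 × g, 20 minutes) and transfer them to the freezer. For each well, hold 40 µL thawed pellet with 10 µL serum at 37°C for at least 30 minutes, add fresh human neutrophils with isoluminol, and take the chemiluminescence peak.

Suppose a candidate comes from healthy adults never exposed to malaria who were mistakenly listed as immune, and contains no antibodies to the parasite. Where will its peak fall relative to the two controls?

The peak should fall at or near the non-immune control, far below the hyperimmune pool. The strong burst in this assay comes from antibody-coated merozoites cross-linking neutrophil Fc receptors, and this candidate has nothing specific to coat them with.

The pellet is crude, however, and could stimulate neutrophils without antibody. It contains haemozoin and membrane debris, and any active complement in the serum can deposit on it. For that to make the candidate look immune, the background would have to approach the hyperimmune signal or be much greater in the candidate wells. All wells receive the same pellet, neutrophils and serum volume, and the non-immune pool is the same kind of serum as the candidate. Whatever background these produce is therefore already included in the negative control. Donor differences may put the candidate slightly above or below that control, but are very unlikely to mimic a hyperimmune response.

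Expect the mislabelled pool to track the non-immune control on all three days and fail qualification as a positive.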